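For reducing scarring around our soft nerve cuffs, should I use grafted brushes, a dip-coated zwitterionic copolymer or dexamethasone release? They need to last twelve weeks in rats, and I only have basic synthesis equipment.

I'd choose dexamethasone release. It needs the least chemistry and most reliably reduces fibrosis, whereas antifouling coatings do little about the rubbing that drives much cuff scarring.

Assuming silicone cuffs, mix micronized dexamethasone base into the uncured elastomer, starting at about 1% by weight, and cast it as a thin outer layer. Avoid the sodium phosphate salt, which leaches too quickly. Confirm that it cures, then follow release in PBS at 37 °C by UV absorbance near 242 nm, using drug-free cuffs as blanks. Run this on sterilized cuffs, ideally for all twelve weeks, because scarring can resume when the drug runs out. Pilot two loadings against plain cuffs, watching body weight, wound healing and nerve conduction.

The other options suit different circumstances:

- A dip-coated zwitterionic copolymer is better if steroid would confound your study, as in nerve regeneration. Use a photocrosslinkable version on freshly plasma-treated cuffs, since an adsorbed film is unlikely to last, and mask any contacts.
- Grafted brushes make sense mainly if surface chemistry is your research question. They need oxygen-free synthesis and are easily damaged in surgery.

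Whichever you use, make the inner diameter about 1.3 to 1.5 times the nerve's and leave slack in any leads. No coating will rescue a tight or tethered cuff.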